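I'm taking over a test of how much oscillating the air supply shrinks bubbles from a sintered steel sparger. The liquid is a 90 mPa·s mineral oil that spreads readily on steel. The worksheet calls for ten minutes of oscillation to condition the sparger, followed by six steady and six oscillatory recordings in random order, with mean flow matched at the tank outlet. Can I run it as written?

Air lost through the oscillator's vent would be the obvious objection, but matching flow at the outlet covers that. What stops me is that the preparation is itself a dose of the thing being tested. Wherever such a dose lingers, there is no untreated state left to measure, and randomizing can't bring it back.

All six of my controls would come from a sparger that had already been pulsed. If it retains the effect, their bubbles will be undersized and I'll give the oscillator too little credit.

Porous alumina in viscous, wetting liquids makes steady bubbles roughly 25–45% smaller after oscillation, probably because liquid gets sucked into the pores. That lasts half an hour, or possibly until drying. For steel in oil it's only a suspicion, but enough to change the worksheet.

I'll condition a clean, dry sparger with steady air alone. All six baselines will come before any oscillation, spaced over as long as the oscillatory block will take. After that block, I'll follow steady flow for an hour as a separate condition, comparing its means and histograms with the original baseline to see whether steel shows the carryover.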